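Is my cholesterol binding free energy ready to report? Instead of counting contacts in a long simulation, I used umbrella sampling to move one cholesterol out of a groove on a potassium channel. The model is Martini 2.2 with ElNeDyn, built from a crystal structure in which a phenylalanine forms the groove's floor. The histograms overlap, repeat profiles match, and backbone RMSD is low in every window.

Your profile may have converged for a misshapen groove. Backbone springs can leave that phenylalanine free to rotate into the bilayer, whatever the sampling scheme. In every window, measure how far it and its bulky neighbors sit from a core backbone bead, and compare with the mapped crystal structure. If a residue stays exposed but remains inward experimentally and atomistically, including with the site empty, restrain that internal distance at its reference value. Rebuild the windows from the correct orientation, keep the restraint on throughout sampling, and present both profiles.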